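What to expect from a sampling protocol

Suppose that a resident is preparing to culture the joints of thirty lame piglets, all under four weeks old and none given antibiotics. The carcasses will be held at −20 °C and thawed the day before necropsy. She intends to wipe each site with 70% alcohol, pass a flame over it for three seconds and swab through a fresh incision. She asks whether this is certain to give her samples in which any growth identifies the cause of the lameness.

It is not certain to, although she has chosen the right preparation. In piglets handled this way, a flame by itself leaves mixed flora on about two thirds of joint swabs. Alcohol followed by a flame leaves it on nearly a third. Out of every sixty swabs, she should therefore budget for close to twenty mixed cultures instead of about forty. Removal of skin bacteria that withstand flaming is the likely reason for the difference, though better handling with practice may contribute.

The procedure has five steps.

1. Disinfect the skin overlying the joint with 70% alcohol, and set the container away from the burner.
2. Flame the area for 2–4 seconds.
3. Open the joint with a sterile blade and swab the synovial membrane.
4. Describe the lesions and keep tissue for histology.
5. Grade the growth by amount and purity, and keep a running tally of mixed cultures.

No skin preparation turns a positive culture into a diagnosis. Bacteria grow from more than half of the normal-looking joints of these animals. Staphylococcus hyicus illustrates the difficulty, since it can cause arthritis but is recovered nearly as often from joints that look healthy. Moderate or profuse pure growth of it goes with microscopic inflammation and deserves far more weight than a few colonies in a mixture. Streptococcus dysgalactiae subsp. equisimilis is several times more frequent in arthritic joints than in normal-looking ones.

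She can sample a normal-looking opposite joint first for comparison, but it cannot serve as a clean negative control. Most of these piglets have several joints affected, and growth there could be early infection or contamination.

If her tally stays well above a third, swabbing the prepared skin just before cutting will show whether organisms are surviving on it. She should keep her protocol, allow for mixed plates and make each diagnosis from culture and lesions together.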